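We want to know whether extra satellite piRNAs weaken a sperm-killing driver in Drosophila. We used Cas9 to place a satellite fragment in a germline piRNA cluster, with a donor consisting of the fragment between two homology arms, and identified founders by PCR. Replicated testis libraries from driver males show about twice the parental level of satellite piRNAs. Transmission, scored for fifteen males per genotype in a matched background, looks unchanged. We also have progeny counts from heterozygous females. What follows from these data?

Start from what produces each number. Read counts reflect RNA abundance, whereas suppression requires active RNA. The two can diverge when a marker's strong promoter sits inside the cluster, possibly because it changes how transcripts are routed. The evidence for this is thin, but a null from such an allele calls for excision and retesting. This donor delivered only the fragment, so there is no marker to remove, and the usual analysis applies.

Suppose a fraction k of successful sperm carry the driver, and their offspring survive at relative rate w. Driver and non-driver counts then satisfy D/N = wk/(1 − k). Rearranging gives k = D/(D + wN). Females transmit both chromosomes equally, so their ratio of driver to non-driver progeny estimates w.

Calculate k for each male and compare genotypes. If the difference has a narrow confidence interval around zero, report no effect at this dose on this haplotype. Raising the RNAs from their native locus could extend the test, although Kipferl loss qualifies only once replicated sequencing shows a rise in these males' testes.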